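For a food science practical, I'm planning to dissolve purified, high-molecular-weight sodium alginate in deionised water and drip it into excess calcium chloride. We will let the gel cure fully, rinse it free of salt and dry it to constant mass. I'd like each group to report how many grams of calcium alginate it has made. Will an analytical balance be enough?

Yes, weigh the dried gel and report it as calcium alginate. Pellet weights become suspect with crude seaweed extracts. Very dilute acid or alkali extracts of sugar kelp, for instance, give solids with little mannuronic acid and more fucose, and their weight probably overcounts alginate.

You are starting with purified, long-chain polymer, so no other seaweed material is present. Excess calcium gels it, rinsing removes the salt, and drying removes the water. Sugar analysis is unnecessary here. Have each group subtract the empty dish's mass and record the difference.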